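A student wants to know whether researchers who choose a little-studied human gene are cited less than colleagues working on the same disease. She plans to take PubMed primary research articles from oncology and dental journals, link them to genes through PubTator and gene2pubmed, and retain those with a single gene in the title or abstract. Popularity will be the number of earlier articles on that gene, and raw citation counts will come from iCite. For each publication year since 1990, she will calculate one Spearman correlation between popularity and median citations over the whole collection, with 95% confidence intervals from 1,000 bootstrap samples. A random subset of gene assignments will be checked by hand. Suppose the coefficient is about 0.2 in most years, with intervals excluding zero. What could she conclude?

A Spearman correlation over a pooled collection ranks every observation against all the others, whichever field it comes from. It therefore mixes differences within fields with differences between them. Calculating it by year controls for how long papers have had to collect citations, but raw counts still carry each field's citation habits.

That matters for these two fields. Oncology papers are generally cited considerably more than dental papers, and they often concern very heavily studied genes such as TP53, EGFR and MYC. Dental research includes popular inflammatory genes, but also enamel and dentine genes with much smaller literatures. Oncology will therefore tend to rank higher on both popularity and citations. This could plausibly produce a coefficient of 0.2 even if gene choice made no difference within either field, or if little-studied genes did slightly better.

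The bootstrap intervals cannot exclude this, because each resample contains the same mixture of fields. Nor can consistency across years, since the field differences persist. Checking gene assignments by hand establishes only that the papers were labelled correctly.

She can conclude that, across this combined collection, papers on more popular genes tend to receive somewhat more citations. She cannot conclude that researchers choosing little-studied genes are cited less than colleagues working on the same disease.

To answer that question, she should assign papers to diseases, for example with MeSH terms, and calculate the correlation within each disease and year, combining those estimates afterwards. Separating oncology from dentistry is a start, but individual cancers also differ in their genes and citation rates. A positive correlation that persists within diseases would support the association she is asking about, while one that disappears would point to the mixture of fields as its source.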